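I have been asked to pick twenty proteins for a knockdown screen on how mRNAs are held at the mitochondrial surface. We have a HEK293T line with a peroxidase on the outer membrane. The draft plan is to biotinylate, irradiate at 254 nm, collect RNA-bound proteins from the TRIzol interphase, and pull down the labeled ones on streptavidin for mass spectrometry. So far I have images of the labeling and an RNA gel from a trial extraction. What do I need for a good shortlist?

The usual approach is UV, but it recovers little protein, and my streptavidin step will keep only part of that. Anything lost never enters the screen. The RNA gel cannot reassure me, since a few crosslinks can move a whole transcript.

Mild formaldehyde recovers much more. I will biotinylate first, because fixing first blurs the spatial labeling. Then I will fix with 0.1% formaldehyde in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. After three TRIzol and chloroform separations, I will precipitate the interphase, resuspend and heat it, digest with RNase A/T1, and separate again. Proteins from the organic phase go on to streptavidin.

The purity evidence covers only a few markers, so I will first blot equal fractions of fixed, UV, uncrosslinked and no-RNase preparations. I need RNase-dependent hnRNP C and SRSF1, with no histone H3 or actin.

I will drop glycoproteins, which reach the interphase without RNA. UV comes last, to test which favorites touch RNA directly.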